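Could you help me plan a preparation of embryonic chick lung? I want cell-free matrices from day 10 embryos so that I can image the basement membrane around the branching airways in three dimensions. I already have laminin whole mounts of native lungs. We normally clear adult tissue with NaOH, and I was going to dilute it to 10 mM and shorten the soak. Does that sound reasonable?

Add a brief crosslink before removing any cells. Embryonic matrix can collapse into a dense mass with broken basement membranes even in dilute NaOH, probably because it is too weak to stand alone. A shorter soak still takes away its support.

Use the carbodiimide EDC, which bonds carboxyl groups to amines. Aldehydes would fix cell contents, whereas EDC is thought to remain outside intact cells. It must therefore come before any solvent, detergent or hypotonic lysis.

The evidence is qualitative imaging of mouse pancreas, so treat these conditions as a starting point for chick lung. Keep samples agitated, and rinse well in ultrapure water after steps 1 through 4.

1. Dissolve EDC hydrochloride at 0.96 mg/mL (5 mM) in 0.1 M MES, pH 4.7, just before use. Leave out Tris and EDTA, which compete in the reaction. Immerse freshly dissected lungs for 5 minutes at room temperature.
2. Transfer them to acetone for 30 minutes, replacing it after 15.
3. Move them to 10 mM NaOH and stop once they are fully transparent. Embryonic pancreas takes about 8 minutes, but your lungs may differ.
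4. Digest with about 500 U of DNase I for 30 minutes at 37°C.
5. Wash for three days in PBS with penicillin and streptomycin. Add 4 hours in medium if you later want to seed them.

Process some lungs without EDC, and compare both sets with native lungs in sections and whole mounts. You want open airways bounded by continuous laminin and collagen IV, with no nuclei, cytoplasm or E-cadherin left.

If the airways sag, increase the EDC concentration or time. If cell-surface protein stays behind, reduce it. Settle on the lightest treatment that passes both checks. Even a well-shaped scaffold will probably have lost most of its sulfated glycosaminoglycans, so do not assume its composition is native.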